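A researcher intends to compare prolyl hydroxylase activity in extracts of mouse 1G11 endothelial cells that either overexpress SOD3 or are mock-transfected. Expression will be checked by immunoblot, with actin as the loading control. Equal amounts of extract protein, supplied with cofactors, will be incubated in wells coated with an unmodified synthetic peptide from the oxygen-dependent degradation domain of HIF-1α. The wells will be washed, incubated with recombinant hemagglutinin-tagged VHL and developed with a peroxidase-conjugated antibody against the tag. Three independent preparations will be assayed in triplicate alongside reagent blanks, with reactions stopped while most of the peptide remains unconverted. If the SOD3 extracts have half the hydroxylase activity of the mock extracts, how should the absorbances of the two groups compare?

Let's follow the peptide. It starts unmodified on the plate, the extract hydroxylates some of its proline, and the product stays behind when we wash. Because most substrate remains unconverted, half the activity should leave about half as much hydroxyproline.

Could the extract remove or hide that product? Proteases might clip some peptide, and endogenous VHL might occupy some sites, but these losses would need to be large and unequal between groups to distort the ratio. We have equal protein from the same cell line, and native VHL is scarce relative to coated peptide. Soluble SOD3 leaves in the wash, before it could affect the peroxidase step.

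Next we add tagged VHL. Would it also bind the abundant unconverted peptide? Its pocket hydrogen-bonds to the added hydroxyl, favouring the product by roughly a thousandfold. Even at a few percent conversion, specific binding should dominate, and the blanks estimate the remaining sticking. Antibody and peroxidase then convert retained VHL into colour, roughly proportionally within the working range.

We therefore expect the SOD3 wells to give about half the mock absorbance after blank subtraction. The raw ratio will be somewhat above half because both readings include background.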